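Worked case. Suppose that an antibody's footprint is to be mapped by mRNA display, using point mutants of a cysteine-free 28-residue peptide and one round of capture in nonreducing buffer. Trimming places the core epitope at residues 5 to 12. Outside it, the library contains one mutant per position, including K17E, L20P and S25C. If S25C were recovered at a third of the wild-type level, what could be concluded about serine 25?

The inference would rest on one replacement at one site. Every substitution both removes a residue and introduces another, and a recovery measurement cannot say which of these mattered. The newcomer may affect the molecule's behaviour in the assay wherever it sits.

Here the loss of serine is confounded with the arrival of the peptide's only cysteine. Blaming the serine could extend the footprint to a contact that doesn't exist.

There is a particular reason for suspicion. In PepSeq, which also captures peptides linked to nucleic acid, a lone cysteine tends to reduce enrichment even far outside the epitope, although one might have expected dimers to improve it. Disulfide formation is a plausible, untested cause. Other flanking replacements move scores substantially up or down, with no consistent amino acid pattern. Whether this mRNA display system behaves similarly has to be checked.

For now, conclude only that this mutant is recovered less well. Put cysteine at several other flanking positions, test the other 18 replacements at position 25, and run everything in triplicate with wild type. A general cysteine penalty should appear at the other positions too. Call serine 25 critical only if most of its replacements abolish binding.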